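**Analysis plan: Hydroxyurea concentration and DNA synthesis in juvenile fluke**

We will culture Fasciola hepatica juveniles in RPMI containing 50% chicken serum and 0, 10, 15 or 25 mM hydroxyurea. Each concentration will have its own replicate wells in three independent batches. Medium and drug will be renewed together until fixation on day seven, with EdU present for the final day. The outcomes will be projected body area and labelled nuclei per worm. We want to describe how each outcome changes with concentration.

**Scope.** Growth and proliferation can give different answers once hydroxyurea has been washed out. Following a week at 25 mM, juveniles resume growing within three days even though EdU labelling stays sparse. A study with a recovery phase would therefore have to verify the return of labelling and neoblast markers. Here the drug is present until fixation and labelling is itself an outcome, so the standard concentration-response analysis applies.

**Measurements.** An observer unaware of treatment will trace each worm and count its positive nuclei through the full image stack. Values will be averaged by well, which is the unit receiving treatment.

**Comparisons.** Each outcome will be modelled separately, with concentration as a factor and batch as a block. Every concentration will be compared with the drug-free control, with adjustment for multiple comparisons. Effects will be presented with 95% confidence intervals.

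**Interpretation.** Lower counts will be reported as reduced DNA synthesis in the presence of the drug, and smaller areas as reduced growth. We will proceed with the single day-seven endpoint as designed.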